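A biochemist who recovers the chaperone Hsp70 with stalled ribosomes naturally assumes that it grips the emerging protein. Yet it can be touching the ribosome itself, probably at a surface uncovered by salt washing. Binding to the new chain is then overstated.

A cell biologist who doses an epithelial sheet assumes that the rare responding cells belong to it. They can be lying on top, as side views reveal. Both people have mistaken proximity for membership.

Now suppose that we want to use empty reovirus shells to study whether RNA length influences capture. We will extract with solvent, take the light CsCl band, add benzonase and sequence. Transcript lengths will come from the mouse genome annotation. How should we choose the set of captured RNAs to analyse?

Notice that we again see only what is recovered together, so bystanders get enrolled as members. The shell's interior is our emerging chain or our sheet, and RNA banding nearby is the misplaced chaperone or overlying cell. We would overcount captured RNAs, and our length rule might merely describe what survives purification.

And cellular RNA can survive it, solvent, caesium and nuclease alike, without any capsid. Reads carry no location, so we need a comparison. Process equally many mock-treated cells identically, ideally three times, and collect the same gradient position, however clear it looks. Admit transcripts to the length analysis only if enriched over that fraction, starting at eightfold with adjusted p below 0.01.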